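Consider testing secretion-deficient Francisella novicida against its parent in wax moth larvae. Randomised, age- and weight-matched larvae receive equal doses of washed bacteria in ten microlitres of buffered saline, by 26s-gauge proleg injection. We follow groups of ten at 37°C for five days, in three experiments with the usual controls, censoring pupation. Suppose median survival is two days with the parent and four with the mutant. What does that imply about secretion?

Your readout records death from any cause, so the needle wound, injected fluid and five days at 37°C could all contribute. However, larvae normally tolerate ten microlitres through a proleg and this temperature well, and both groups receive the same handling. Background mortality would have to be substantial to set a four-day median, and your saline controls would make that obvious. It is unlikely to explain the two-day gap.

If secretion contributed nothing, equal doses in randomised, matched larvae should give overlapping curves. A general growth defect in the mutant could mimic a secretion effect, but it would have to be considerable to double survival time, and this secretion apparatus is not normally needed for growth in culture. Poorer growth inside the host would be part of the phenotype you are testing. Washing also makes toxic carryover from the medium an unlikely explanation.

With healthy controls, your result implies that secretion contributes to virulence and accelerates killing, since losing it doubles median survival at this dose. It is not essential for lethality, because the mutant still kills, presumably through residual growth and the host's response to the bacterial burden. The doubling does not mean that secretion accounts for half of virulence.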